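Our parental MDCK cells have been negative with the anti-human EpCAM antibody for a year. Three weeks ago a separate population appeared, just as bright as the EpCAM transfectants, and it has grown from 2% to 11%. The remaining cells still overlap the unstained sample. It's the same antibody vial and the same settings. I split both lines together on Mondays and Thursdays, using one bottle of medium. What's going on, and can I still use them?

Your parental culture has almost certainly picked up some EpCAM transfectants. A separate, equally bright population that keeps expanding fits cross-contamination, and splitting both lines from one bottle provides the route. Don't use this culture as a negative control.

1. Rule out cytometer carryover by running freshly stained parentals first, after a wash. The steady rise makes this unlikely.
2. If you need confirmation, PCR for the construct, or put an aliquot under the transfectants' selection drug. Contaminants should survive and be EpCAM bright. STR profiling won't distinguish two lines from the same parent.
3. Discard the culture and the shared medium, PBS and trypsin. Thaw parentals frozen well before the population appeared, ideally by a few months, then stain them and bank fresh vials.
4. Give each line its own labelled reagents, keep one line in the hood at a time, and handle the parentals first.

If you have no clean stock, get new MDCK cells from the original source. Sorting negatives is a last resort because residual positives can grow back, and single MDCK clones can behave differently from the parent.

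Review experiments from the past three weeks and slightly earlier. Flow data may be salvageable by gating, but repeat bulk measurements that relied on these controls. Stain the transfectants too, in case cells travelled both ways.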